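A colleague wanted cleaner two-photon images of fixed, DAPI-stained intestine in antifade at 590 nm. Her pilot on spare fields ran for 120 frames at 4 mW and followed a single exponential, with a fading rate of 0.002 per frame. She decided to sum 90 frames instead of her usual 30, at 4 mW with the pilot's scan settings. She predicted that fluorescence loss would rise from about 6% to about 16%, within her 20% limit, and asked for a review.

Her prediction is sound, and she can go ahead.

Two-photon bleaching forecasts become unreliable when someone changes the power and rescales the fading rate with a borrowed exponent. Assuming a cube, for instance, can greatly overstate how fast fixed DAPI will fade at a higher setting. Here, the pilot and the planned images both use 4 mW, with the same scan settings and preparation. The power ratio is 1, so the rate stays the same whatever the exponent may be. She has no need for a power series.

The ordinary calculation therefore applies. With a rate k per frame, N frames remove a fraction 1 − exp(−kN) of the fluorescence. Thirty frames give 1 − exp(−0.06), or about 6%, and ninety give 1 − exp(−0.18), or about 16%. Ninety frames also lie within the stretch that her pilot covered, so she is not extrapolating the curve.

She will collect a little under three times as many photons, improving the shot-noise-limited signal-to-noise ratio about 1.7-fold while staying inside her limit.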